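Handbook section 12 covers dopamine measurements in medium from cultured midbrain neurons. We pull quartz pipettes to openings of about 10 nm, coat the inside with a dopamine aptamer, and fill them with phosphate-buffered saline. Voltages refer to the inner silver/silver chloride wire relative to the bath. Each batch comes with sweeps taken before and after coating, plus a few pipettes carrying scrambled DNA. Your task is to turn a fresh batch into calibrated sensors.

Calibrate and measure at the polarity that passes less current, normally near +0.5 V.

This aptamer contracts on binding. Its charge becomes more concentrated, which strengthens rectification, enlarging the high current and reducing the low one. The tighter layer is also thought to slow ions, reducing both. The effects therefore add on the low-current branch and nearly cancel on the high-current branch, however clean that trace looks.

1. Locate the branches in a full sweep and calculate r = log10(|I(+V)|/|I(−V)|). A value near −0.5 indicates successful coating and places the low current at positive bias.

2. Confirm how the tethered aptamer moves, because this sets the signal's sign. On a quartz crystal microbalance, a frequency rise suggests contraction and water loss. Molecular dynamics is an alternative. An expanding aptamer would raise the low current, and target charge does not tell you which kind you have.

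3. Keep the pore radius near the layer thickness, about 5 nm. The layer moves only about 1 nm, so a 20 nm opening may give no response.

4. Plot (I − I0)/I0 at +0.5 V against concentration, where I0 is the current in blank medium. Expect decreases of up to roughly a tenth. Let the standards define the working range, since saturation can occur well below the solution dissociation constant.

5. If you simulate the sensor, use a charged, ion-permeable layer. For a thickness change from h0 to h, set charge density to ρ0·h0/h and diffusivity to D0·h/h0, because charge alone underpredicts the signal. The diffusivity rule is an assumption, so expect only qualitative agreement.

6. Save full sweeps for every standard to verify the response. Dopamine should make r more negative, barely affect the high current, and leave scrambled controls unchanged. Never discard a pipette solely because it is flat at negative bias.

Compare both polarities again whenever geometry, salt or surface charge changes, since cancellation need not be exact.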